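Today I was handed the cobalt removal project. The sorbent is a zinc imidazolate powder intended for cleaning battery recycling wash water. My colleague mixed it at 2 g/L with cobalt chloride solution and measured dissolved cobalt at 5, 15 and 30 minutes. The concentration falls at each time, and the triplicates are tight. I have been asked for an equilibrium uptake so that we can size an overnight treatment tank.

The natural first move is to fit a pseudo-second-order curve and quote its limit. But that curve can only rise, so I would be assuming that captured cobalt stays captured. If this powder transforms overnight, it could release some, and our tank would underperform. Neither tight triplicates nor surplus powder would exclude that.

Copper uptake on ZIF-8 can settle about 20–25% below its half-hour value. Reports are mixed and cobalt may differ, so I need to check directly.

I will sample at 5, 10, 20, 30, 45, 60, 75, 90 and 120 minutes, then at 6 and 24 hours, filtering immediately. I will plot concentration first and look for a rebound beyond the scatter. Once several late points agree, I will divide the concentration drop at that plateau by the initial 2 g/L dose. That uptake goes into the design. If there is a peak, I will label it transient and skip the fit.

I also need diffraction before and after exposure, and a weighed digest to balance cobalt and zinc. If a new phase appears, the plateau belongs to it.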